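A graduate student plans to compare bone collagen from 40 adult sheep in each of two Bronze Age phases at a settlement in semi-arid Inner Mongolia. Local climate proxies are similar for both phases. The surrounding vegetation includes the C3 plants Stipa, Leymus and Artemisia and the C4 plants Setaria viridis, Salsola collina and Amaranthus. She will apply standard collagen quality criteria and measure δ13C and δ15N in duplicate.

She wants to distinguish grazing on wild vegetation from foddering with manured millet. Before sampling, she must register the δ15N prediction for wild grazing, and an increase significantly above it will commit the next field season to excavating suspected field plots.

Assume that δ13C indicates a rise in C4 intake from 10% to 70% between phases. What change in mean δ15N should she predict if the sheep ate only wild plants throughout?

A sheep's collagen δ15N reflects the plants it ate, plus a trophic increase of a few per mil. If that increase stays constant, it cancels when we compare phases. It is tempting to predict no change, since the climate is similar and wild plants are not deliberately manured. But that reasoning treats wild forage as having a single nitrogen baseline, which is safest when animals keep eating the same kinds of plants from the same soils.

Here, most of the diet changes. Stipa and Leymus are perennial grasses of established steppe. Setaria viridis, Salsola collina and Amaranthus are weedy annuals that thrive on disturbed ground, including tracks, pens and settlement edges. Such places often collect dung and urine, and ammonia loss and denitrification leave their soil nitrogen enriched in the heavy isotope. Salsola also tolerates dry, salty ground, where plant values can be high. These weeds may therefore have higher δ15N because of where they grow, although comparisons of wild C4 and C3 plants have given mixed results. Sheep eating them could show rises in both isotopes, just as sheep eating manured millet would.

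The other obvious explanations are less troubling. Similar climate proxies argue against increased aridity, using adults avoids the suckling signal, and collagen quality criteria guard against degradation. Forty animals per phase will give precise means, but that also makes a modest natural rise more likely to test as significant.

We can now work out the expectation. The C4 share rises by 0.6, so the predicted change is roughly 0.6 times the amount by which wild C4 forage exceeds wild C3 forage in δ15N, assuming similar digestible protein contents. Purely as illustrations, a plant difference of 3‰ gives a collagen rise of 1.8‰, and a difference of 6‰ gives 3.6‰. A rise seems more likely than not, but the species list cannot fix its size or guarantee its direction.

She should therefore not register zero by default, and the facts given support no other single number. She should first measure these plants locally, across both open steppe and disturbed ground, then register 0.6 times the measured difference, with an interval allowing for habitat and protein content. Only a rise clearly above that interval should commit the field season.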